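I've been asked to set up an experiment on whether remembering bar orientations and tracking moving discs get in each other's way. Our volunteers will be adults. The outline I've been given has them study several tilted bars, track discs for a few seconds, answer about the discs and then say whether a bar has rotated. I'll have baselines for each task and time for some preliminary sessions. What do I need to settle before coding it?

The standard move is to fill the memory delay with tracking and take unchanged tracking as independence. With colours, though, that often shows only a memory cost, while a simultaneous arrangement shows both. Nobody can promise me the same for orientations, so I'll pilot the two arrangements, with the simultaneous one as my first candidate.

I'll begin by calibrating each task alone for each person. Speed comes first, between 2 and 20 degrees per second, and then the number of bars, with discs moving at that speed. I'll use 50 widely spread trials and 50 near threshold per task, aiming at 70% correct. Calibration doesn't remove the imbalance with colours, so I won't rely on it alone.

For the simultaneous version, I'll show the bars and ten black discs on grey for about 1.2 seconds, with five discs ringed in white. Then the rings go, the bars become stationary white discs, and tracking runs for several seconds with everything at least 2.5 degrees apart. When motion ends, both probes appear at once. The ringed disc is a target half the time, and one restored bar has rotated half the time. Only after that does the program choose one question at random.

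The bars-first version must match it in target number, exposure and the single question. Each version gets single-task baselines with the same displays, and I want about 250 responses per task and load per person.

I'll fit logistic regressions with task, load and their interaction, taking each cost as logit(single) minus logit(dual), where logit(p) = ln[p/(1−p)]. I'll look at each observer too, since a mean can bury tracking costs.

If both versions show tracking costs, either will do. If neither does, I'll rule out a ceiling and add trials before concluding independence. If only one does, I'll use it and report interference, staggering the simultaneous cues before making any claim about shared storage.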